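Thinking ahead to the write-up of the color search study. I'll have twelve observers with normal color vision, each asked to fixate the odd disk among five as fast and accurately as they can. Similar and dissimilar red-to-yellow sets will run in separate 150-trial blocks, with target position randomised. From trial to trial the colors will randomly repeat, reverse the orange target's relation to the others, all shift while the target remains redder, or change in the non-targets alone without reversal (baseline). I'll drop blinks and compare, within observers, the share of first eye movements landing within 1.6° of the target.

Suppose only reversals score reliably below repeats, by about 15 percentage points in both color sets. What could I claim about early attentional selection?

A first eye movement usually starts within a few hundred milliseconds, so its landing point shows which item won the initial competition for selection. My trial types separate a change in exact color from a change in the target's color relative to the other disks.

Could observers simply be launching sooner on reversals and sacrificing accuracy? The sequence is random, so they cannot adopt a hastier criterion beforehand. The display itself would have to trigger the haste, and only on reversals, although shift and baseline trials also change color. If a non-target drew the eyes early because it now had the previous target's relative color, that would be the very priming I am measuring. A separate trade-off is therefore an implausible source of a 15-point loss in both sets.

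I can claim that early selection is primed by the previous target's relative color, such as being redder. Reversing that relation misdirects first eye movements even though the target stays orange, whereas changes that preserve it carry no detectable cost, with either similar or dissimilar colors.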